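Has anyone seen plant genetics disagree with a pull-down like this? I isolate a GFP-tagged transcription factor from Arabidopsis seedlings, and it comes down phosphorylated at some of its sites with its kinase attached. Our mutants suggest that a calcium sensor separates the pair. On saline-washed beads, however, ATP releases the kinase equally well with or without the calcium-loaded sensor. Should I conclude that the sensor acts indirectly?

You can't conclude that yet. If the sensor helps ADP leave the kinase, your washes may already have done its job, giving ATP free entry. Refill the site first using 10 µM ADP and 10 mM MgCl₂, long enough that ATP-only release bottoms out. Skip further washing and compare 100 µM ATP with and without sensor, alongside unloaded beads. Titrate the ADP-to-ATP ratio, matching it within each comparison. Look for release that loading suppresses and the sensor restores. The precedent is a single animal complex, so let that comparison decide whether it applies to yours.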